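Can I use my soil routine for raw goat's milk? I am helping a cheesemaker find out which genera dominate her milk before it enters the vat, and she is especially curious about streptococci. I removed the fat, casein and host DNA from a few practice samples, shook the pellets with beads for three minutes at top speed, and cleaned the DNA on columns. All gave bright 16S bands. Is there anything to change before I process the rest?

Yes, add a digestion ahead of the beads. Bright bands tell you that some bacteria released DNA, but not which ones. In cow's milk, beating alone can amplify beautifully while shortchanging Streptococcus and Staphylococcus and lowering Shannon diversity, probably because some walls survive unless enzymes weaken them.

Give each pellet 100 U mutanolysin plus lysozyme in 450 µL lysis buffer for half an hour at 37 °C. The lysozyme dose is unsettled, but 25 µg/mL final is reasonable if kept constant. Follow with 10 µL of 12.5 mg/mL proteinase K for half an hour at 55 °C. Heat at 70 °C for ten minutes, then beat and use your columns.

Don't assume top speed is best, either. Take a known mixture of intact staphylococci, streptococci, Corynebacterium and Gram-negatives through the digestion, beat portions gently or hard, and keep the setting that gets nearest the true percentages.

Not every lab sees the same effect, and goat's milk needs its own validation. Sequence replicate portions with and without enzymes, and see whether proportions and diversity shift by more than the replicates differ.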